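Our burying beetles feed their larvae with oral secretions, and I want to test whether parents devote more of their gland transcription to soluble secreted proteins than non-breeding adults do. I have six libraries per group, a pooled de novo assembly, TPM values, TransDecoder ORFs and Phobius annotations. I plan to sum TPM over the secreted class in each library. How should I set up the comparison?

Predicted ORFs can start upstream of the real start codon, making Phobius label a displaced signal peptide as a transmembrane helix. One abundant transcript misclassified this way could distort your comparison, so repair the secreted class first.

With 5′-partial ORFs included, pull out proteins lacking a signal peptide whose helix begins within about 70 residues. This boundary is unvalidated, so relax it if rescues are frequent near it. Shorten each protein to start at the closest methionine upstream of the helix, leaving it unresolved if there is none. Repeat Phobius, add those that now show signal peptides to your earlier positives, and then exclude proteins with remaining helices. Real anchors can slip through, so check homolog starts and a second cleavage prediction, especially for highly expressed rescues.

For each library, divide the summed TPM of secreted transcripts by total TPM, counting each transcript once. Provided the libraries are independent biological replicates, compare the logit-transformed shares with Welch's t-test. Report the result with and without the rescued proteins.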